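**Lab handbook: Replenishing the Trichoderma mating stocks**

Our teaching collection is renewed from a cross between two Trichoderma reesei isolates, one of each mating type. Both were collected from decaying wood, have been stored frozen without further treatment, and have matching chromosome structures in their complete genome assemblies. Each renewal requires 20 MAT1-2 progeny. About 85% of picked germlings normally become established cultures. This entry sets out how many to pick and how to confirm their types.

1. Review the parents' histories. Mutagenesis or chromosome rearrangements can kill some meiotic products and make one mating type scarce among survivors. These parents are untreated wild isolates with matching karyotypes, so use the ordinary 1:1 expectation without a pilot.

2. Plan to type 51 isolates. Forty would supply 20 on average but would often fall short by chance. For about 95% assurance, 51 is the smallest n satisfying np − 1.645√(np(1−p)) ≥ 19.5 with p = 0.5.

3. Allow for 60 germlings, because 51 divided by the establishment rate of 0.85 is 60.

4. Spread about 30 ascospores per water-agar plate and incubate at 30°C for at least 48 hours. Contaminating conidia barely develop on this medium.

5. Pick every germling on each plate you use, so that fast growers are not favored.

6. Cross each culture with fertile testers of both mating types, so that a failed mating is not mistaken for a result. Record the MAT1-2 fraction and its binomial interval as a routine check against one half.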